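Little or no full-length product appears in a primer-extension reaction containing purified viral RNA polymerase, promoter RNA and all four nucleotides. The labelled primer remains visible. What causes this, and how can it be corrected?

Most likely the primer is not being used productively. With promoter RNA and all four NTPs, many viral polymerases initiate de novo, making unlabelled RNA that you cannot see. A surviving primer band argues against serious degradation.

The quickest test is to compare your reaction with one containing only the NTPs needed to add the first few bases. Alongside, run an unprimed reaction with an alpha-32P NTP, keeping its cold counterpart near 10 µM. Then work through these causes:

1. De novo initiation is probably outcompeting the primer if the partial mix works and the unprimed reaction makes RNA. Preincubate the primer with the loaded enzyme and partial mix for 10 to 15 minutes, then add the remaining NTPs. Raising the primer concentration or lowering the initiating NTPs to 1 to 10 µM can also help.

2. The primer is loading poorly if only the unprimed reaction works, and possibly if only the partial mix does. In enzymes that hold the template end rigidly, a primer pairing beyond the base in the incoming nucleotide (+1) site can fail once the NTP matching that base is present, probably through competition. Try primers whose 3′ ends differ by a base or two, including overlaps of just two or three bases, and test each with all four NTPs. Confirm that the primer has a free 3′ hydroxyl.

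3. Assembly or enzyme activity is suspect if nothing works, even with a dinucleotide primer matching the first two template bases (some active enzymes make no detectable unprimed RNA). Complementary promoter strands can anneal before the enzyme binds them, so add the 5′ strand first, then template, then primer. Start near 0.5 µM enzyme and promoter, with 5 mM magnesium at 30 °C. Keep magnesium above total NTP, try 0.5 to 1 mM manganese, and compare with a known active preparation.

4. Elongation is stalling if short products accumulate. Use fresh NTPs at 100 to 500 µM, sample out to two hours and try a shorter, less structured template.

Heat samples at 95 °C in formamide and EDTA before loading, since product still paired with template can run as a high smear. If extension remains poor, switch to a dinucleotide primer with an internal radiolabel, or a capped primer for a cap-snatching polymerase.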